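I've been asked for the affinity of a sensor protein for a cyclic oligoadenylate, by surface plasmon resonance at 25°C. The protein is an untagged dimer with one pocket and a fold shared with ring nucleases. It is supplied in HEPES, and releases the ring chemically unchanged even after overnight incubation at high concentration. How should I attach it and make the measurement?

I'll be turning everything lost from a surface into one dissociation rate, and any other route of loss would inflate it. Body scans overstate fat in germ-free mice for a similar reason, by counting some gut contents as fat.

The fold makes me pause. Some ring nucleases assemble around their ligand and cut it. Packed on a chip, they probably shed products that the fit counts as dissociating ligand, so binding looks much too weak. For those, I'd lower the density until KD levelled off and check against a non-cleavable analogue.

But that requires cleavage, and this protein returns its ligand intact even when concentrated. I'll use ordinary amine coupling, at a level that gives a clear signal, inject a threefold series of the native ring, and fit the reference-subtracted curves to a 1:1 model.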